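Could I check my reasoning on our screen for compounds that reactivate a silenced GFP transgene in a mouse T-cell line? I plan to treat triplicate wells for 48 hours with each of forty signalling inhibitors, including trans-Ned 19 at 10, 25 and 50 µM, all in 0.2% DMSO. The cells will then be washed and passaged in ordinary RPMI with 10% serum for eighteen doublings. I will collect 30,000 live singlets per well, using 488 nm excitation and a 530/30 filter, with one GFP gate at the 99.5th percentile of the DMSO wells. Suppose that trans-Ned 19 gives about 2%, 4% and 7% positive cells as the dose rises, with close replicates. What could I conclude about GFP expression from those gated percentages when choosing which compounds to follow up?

My first worry is that a green event need not contain GFP. Trans-Ned 19 is itself fluorescent, and retained compound could push cells over a fixed gate in a dose-dependent way. But it is excited mainly in the ultraviolet, and the cells are washed and then grown for eighteen doublings. That dilutes anything retained by 2^18, or about 260,000-fold, even without efflux, so I can dismiss carryover.

Could stress have made the cells larger or more autofluorescent? That would be plausible just after treatment, but it should fade over so many divisions, and arrested cells would be outgrown. Gating on live singlets deals with dead cells and aggregates, while the matched DMSO wells account for solvent effects and spontaneous reactivation.

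Next I wonder about counting noise. The gate leaves 30,000 × 0.005 = 150 control events, against 30,000 × 0.02 = 600 at the lowest dose and 30,000 × 0.07 = 2,100 at the highest. With close replicates and a rising dose response, chance is not credible, even across forty compounds.

Could the drug have selected cells that already expressed GFP? Reaching 7% from at most 0.5% requires at least 7 ÷ 0.5 = 14-fold enrichment. Within 48 hours, that would take severe killing or arrest that largely spared the positive cells. The percentages alone cannot exclude this, but I see no reason to expect such selectivity, and the loss of cells should be obvious at the first passage.

Finally, resilencing or slower growth of reactivated cells would reduce the signal during passage. Those processes could hide transient hits, but would not create this one.

I would therefore read the result as a real, dose-dependent increase in the fraction of cells expressing GFP, persisting long after withdrawal. I am confident of that, and fairly confident that it reflects heritable reactivation. I would keep the design and follow up trans-Ned 19.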